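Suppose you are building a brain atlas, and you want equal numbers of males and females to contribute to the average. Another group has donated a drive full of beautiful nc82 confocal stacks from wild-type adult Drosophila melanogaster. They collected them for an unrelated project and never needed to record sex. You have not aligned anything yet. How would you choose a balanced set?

Look first at the arch above the central complex, the ring around the mushroom body peduncle, and the lateral junction connecting them. Then check the pars intercerebralis region, dorsally at the midline. Males have visibly more tissue in all four. You may be tempted by the famous glomeruli, but their signal is weaker. Registration revealed these protocerebral differences, yet raw slices show them well enough for essentially perfect sorting. Learn them from known males and females at matching depths. Then test yourself blind on new labeled brains, because that accuracy rests on one laboratory's work.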